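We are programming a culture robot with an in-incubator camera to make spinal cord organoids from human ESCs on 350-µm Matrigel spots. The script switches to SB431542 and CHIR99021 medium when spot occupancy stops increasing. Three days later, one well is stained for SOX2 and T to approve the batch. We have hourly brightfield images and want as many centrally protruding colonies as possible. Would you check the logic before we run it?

Move the trigger earlier. Occupancy levels off when spots are full, and inducing then gives mostly domes. Have the robot calculate cell area divided by spot area and switch media when most spots are at least about half occupied, with matrix still exposed. Flag filled wells for reseeding with fewer cells. Approve batches by confocal side views showing a local projection from a flat base, since domes usually pass the SOX2-center, T-edge check as well. No precise optimum is established, so tune the trigger against day-three protrusion frequency and height in your line.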